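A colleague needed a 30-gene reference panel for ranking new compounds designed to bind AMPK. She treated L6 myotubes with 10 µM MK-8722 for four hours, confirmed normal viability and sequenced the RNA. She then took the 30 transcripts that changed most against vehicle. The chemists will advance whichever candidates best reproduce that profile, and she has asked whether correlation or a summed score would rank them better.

Either score could promote the wrong compounds, because the reference may contain an energy-stress response. MK-8722 at 10 µM can slow respiration without killing cells. A candidate that harms mitochondria might therefore match her panel better than a clean allosteric activator does.

She should rebuild the reference first. Under the same four-hour conditions, she should cover 0.1 to 10 µM in roughly threefold steps and include vehicle and phenformin. After blotting for phospho-ACC, phospho-raptor and phospho-Thr172, she should select the least drug that gives strong substrate bands with Thr172 close to its resting level. The new panel should come from RNA collected at that dose, probably 1 µM or below.

An increase at Thr172 calls for an oxygen consumption measurement, since it may reflect either stress or reduced dephosphorylation. The candidates need their own titrations, because one compound's window does not transfer to another.

There is little evidence on how far this stress alters transcription. Comparing her old and new profiles will show how much the panel depended on dose. She can then choose a score.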